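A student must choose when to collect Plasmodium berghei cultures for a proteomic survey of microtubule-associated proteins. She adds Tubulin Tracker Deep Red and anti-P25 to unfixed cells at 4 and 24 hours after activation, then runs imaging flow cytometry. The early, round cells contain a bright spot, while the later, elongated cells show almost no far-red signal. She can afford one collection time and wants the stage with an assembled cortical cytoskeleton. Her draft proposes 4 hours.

**Question 1. Do the images justify her choice?**

No. Her choice assumes that the probe reaches microtubules equally well at both times. It labels intact 4-hour zygotes but essentially fails in intact 24-hour ookinetes, apparently because it cannot get in. Those dark cells normally carry about 60 subpellicular microtubules. Following the brightness would lead her to skip the very stage she wants.

**Question 2. What should she do before committing her budget?**

She should repeat the imaging with the ookinetes partially permeabilized.

First, she makes enriched PBS, which is PBS containing 2 mM HEPES, 2 mM glucose, 0.4 mM sodium bicarbonate and 0.01% BSA. She breaks up clumps through a 26-gauge needle and saves an untreated portion.

The decisive step is to expose the 24-hour cells to **250 µg/mL L-α-lysophosphatidylcholine in that buffer for 2 minutes, then wash before staining**. The 4-hour cells skip this.

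All portions then receive Tubulin Tracker at 1:2000 and Cy3-conjugated anti-P25 in enriched PBS for 45 minutes at room temperature. She resuspends them in calcium- and magnesium-free Dulbecco's PBS, filters through 40 µm mesh and acquires. She gates on P25, circularity and aspect ratio without using tubulin.

**Question 3. How should the repeat guide her collection?**

Peripheral staining in treated ookinetes, compared with a single early focus, supports collecting at 24 hours. Pattern should decide, since intensity also depends on dye access. Only some ookinetes will label, so she should report that fraction and check apparent absences by fixed-cell immunofluorescence. If very few label, she can adjust dose and exposure, keeping the gentlest effective condition that preserves shape.

The evidence is thin and results differ among labs, so she must compare treated and untreated portions herself. Any intermediate collection time needs the same paired check, because nobody knows when the barrier appears.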